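One side chain can serve two purposes, and replacing it can cancel both. I have been reading about a bacterial kinase that controls polysaccharide output. Swapping its tail tyrosines for phenylalanine should imitate the unphosphorylated state, yet can imitate the phosphorylated one, probably because a contact between subunits needs the tyrosine's hydroxyl group. The mutant reports on a lost contact while its maker thinks only about phosphate.

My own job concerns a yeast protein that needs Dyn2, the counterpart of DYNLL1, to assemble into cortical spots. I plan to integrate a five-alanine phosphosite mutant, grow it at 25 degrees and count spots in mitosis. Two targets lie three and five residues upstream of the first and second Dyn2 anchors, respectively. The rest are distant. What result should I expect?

I too would be replacing residues that may touch a neighbour. My two flanking sites correspond to the tyrosines, and Dyn2 to the adjoining subunit. I suspect I would see fewer spots even if phosphorylation were irrelevant, and so exaggerate its role. Nothing here predicts the kinase's outright reversal.

In human 53BP1, an alanine five residues before an anchor weakens DYNLL1 binding, probably directly, and adds to a defect in the second motif. Yeast needs its own check. I will preserve each anchor, at least five preceding residues and a small trailing margin, changing only the three distant sites. The flanking sites get two single mutants and a double. Comparing unphosphorylated fragments with wild type in vitro should show whether the alanines themselves weaken Dyn2 binding.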